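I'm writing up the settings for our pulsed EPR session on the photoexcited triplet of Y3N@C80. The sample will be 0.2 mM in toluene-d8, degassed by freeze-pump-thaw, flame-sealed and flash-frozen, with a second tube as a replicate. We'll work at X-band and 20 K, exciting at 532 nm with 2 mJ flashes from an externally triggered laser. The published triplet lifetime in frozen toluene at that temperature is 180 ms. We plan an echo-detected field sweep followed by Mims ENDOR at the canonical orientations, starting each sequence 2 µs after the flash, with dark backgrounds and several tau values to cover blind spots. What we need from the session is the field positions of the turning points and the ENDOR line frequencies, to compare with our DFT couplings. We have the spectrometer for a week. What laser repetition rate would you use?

A 180 ms lifetime suggests about 1 Hz if every triplet must decay before the next flash. That would matter for kinetics or sublevel populations, but you need turning points and ENDOR frequencies, which are fixed by the spin Hamiltonian. Leftover triplets resonate at the same positions as fresh ones, so we can choose the rate for signal per hour.

The main cost of going faster is ground state depletion. A 2 mJ flash contains about five quadrillion photons, roughly one per molecule in 50 µL of your sample. Allowing for optical losses and incomplete absorption, suppose each flash converts a fifth of the available molecules. At 10 Hz, 57% of the triplets survive between flashes, yet the fresh population per shot settles at about 80% of its 1 Hz value. Ten times as many shots then gives about 2.5 times the signal-to-noise in the same time. Even if each flash converts half, the gain is nearly twofold. Going to 20 Hz adds little in the first case and loses a little in the second. With weak yttrium ENDOR at several orientations and tau values, that gain matters even over a week.

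Older triplets may relax toward thermal populations and change the balance of absorption and emission. I would expect their contribution to be small beside the freshly polarized signal, and it won't move the turning points. Your dark backgrounds remain valid provided they are separate runs with the light blocked, since the gaps between flashes will no longer be free of triplets.

Heating is less predictable. The average power would be at most 20 mW, which should leave the toluene glass far below softening, but could warm it enough to shorten relaxation times. Slow nuclear relaxation could also carry the effect of one RF pulse into later shots, skewing lines in a sequential sweep.

I would use 10 Hz, and I'm fairly confident that is near the useful optimum. Acquire the ENDOR points in random frequency order, and compare one quick field sweep with a 1 Hz sweep at the outset, dropping to 5 Hz if features shift or the echo falls by more than half.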